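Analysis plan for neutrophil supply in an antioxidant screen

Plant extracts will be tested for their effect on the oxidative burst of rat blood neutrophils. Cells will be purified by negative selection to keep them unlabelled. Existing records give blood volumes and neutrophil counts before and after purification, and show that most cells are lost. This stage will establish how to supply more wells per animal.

We will first stain starting blood for platelet-bearing neutrophils. In mice these are common and lower recovery, and washing removes only free platelets. Depleting platelets before bleeding may raise mouse yields two- to threefold, but evidence is sparse and may not transfer to rats. If aggregates are frequent, donors will receive, with ethics approval, a rat-validated platelet-depleting antibody or a matched control before collection. The primary endpoint will be purified neutrophils divided by starting neutrophils. Depletion will be adopted only if this ratio improves without activating cells or altering their burst.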